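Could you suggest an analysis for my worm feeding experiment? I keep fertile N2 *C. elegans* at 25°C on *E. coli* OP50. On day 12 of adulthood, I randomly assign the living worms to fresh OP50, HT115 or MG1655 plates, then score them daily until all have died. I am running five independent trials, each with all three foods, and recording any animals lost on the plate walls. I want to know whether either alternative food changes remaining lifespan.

At 25°C, *E. coli* diets mostly affect deaths before about day 10 of adulthood. When worms eat different foods throughout life, their survival curves can therefore separate early and converge later, so the logrank test can miss a real difference and an early-weighted Wilcoxon test is preferable. Your worms share one food until day 12, so that early period cannot contribute a diet difference. The usual logrank test is the right choice.

1. Record logrank as your primary test before examining the curves.

2. Make one row per assigned worm, giving its food, trial, days since assignment and status. Censor lost animals when they were last seen alive. Worms that died before assignment belong to no group.

3. Compare each alternative with OP50 using R's survival package, with `pair` holding those two groups:

   `survdiff(Surv(days_since_assignment, dead) ~ food + strata(trial), data = pair, rho = 0)`

4. Correct the two p-values with `p.adjust(p, method = "holm")`.

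5. Report the difference in Kaplan-Meier mean remaining lifespan with its confidence interval, and the age by which 75% of each assigned group had died. If a test is nonsignificant, use the interval to judge how large an effect remains plausible.

6. Check the timing, as you should for any diet begun in adulthood. Calculate daily mortality as −ln(1 − deaths/number at risk), average across trials, and plot it against age on a log scale. Roughly parallel lines indicate proportional hazards. Treat any unexpected pattern as a question for a new trial, and keep your primary test.

State your conclusion as applying to worms that reached day 12 on OP50.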